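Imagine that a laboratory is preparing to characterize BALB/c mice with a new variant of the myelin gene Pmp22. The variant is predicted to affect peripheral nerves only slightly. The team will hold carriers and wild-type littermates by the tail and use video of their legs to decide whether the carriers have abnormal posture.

**1. Why might a quick look fail?**

Mildly neuropathic L-MPZ heterozygous mice tend to close their hindlimbs only after minutes. This line needs checking for a similar delay.

**2. Would late closure prove weakness?**

No. Motor impairment would be likely, and nerve conduction and rotarod deficits would support it, but more passive hanging would remain possible.

**3. What should the team do?**

With ethical approval, they should film six minutes, stopping for distress. They should compare the groups' hindlimb angles at 1–2 and especially 4–5 minutes, then corroborate any late difference with both tests.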